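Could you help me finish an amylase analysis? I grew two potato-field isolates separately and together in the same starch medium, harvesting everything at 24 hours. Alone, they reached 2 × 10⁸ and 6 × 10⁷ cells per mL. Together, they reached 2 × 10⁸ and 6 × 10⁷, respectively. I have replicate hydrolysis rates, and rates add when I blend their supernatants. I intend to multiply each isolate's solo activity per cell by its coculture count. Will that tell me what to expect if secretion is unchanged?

Yes, go ahead. Per-cell scaling misleads when enzyme activity saturates with density and a strain's abundance differs between monoculture and coculture. Each of your isolates reached the same density in both, so you are applying its per-cell figure exactly where you measured it. Extra density calibrations would not change the expectation.

Multiply as you planned and add the two contributions, which here equals adding the monoculture rates. Subtract that total from the observed coculture rate, including counting and assay uncertainty. A clear difference indicates an apparent change in secretion.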